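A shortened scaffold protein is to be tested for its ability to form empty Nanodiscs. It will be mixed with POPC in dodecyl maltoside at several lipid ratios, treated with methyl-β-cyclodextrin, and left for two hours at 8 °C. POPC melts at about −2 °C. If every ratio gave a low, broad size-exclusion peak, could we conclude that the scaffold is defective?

The obvious worry, gelled lipid, can be dismissed because the mixture stays ten degrees above its melting point. More troubling is the pairing of sudden detergent removal with a low temperature. Where one process triggers assembly and another puts the parts in order, a fast trigger can probably outrun ordering that cold has slowed.

Here these would be detergent capture and lipid exchange. Every ratio shares the same incubation, so all could fail together and condemn a sound scaffold.

With cyclodextrin, C12E8 and MSP1D1, fluid DOPC and DOPS make fewer, less uniform discs when cool, and are best assembled at about 30 °C for 10–15 minutes before chilling. For these new components the effect is only a suspicion, so test it before judging. Prewarm small mixtures at 8, 20 and 30 °C, add cyclodextrin, and chill samples after 10, 30 and 120 minutes. Compare their peaks at 280 nm. If temperature is the obstacle, brief warm assembly should give a taller, narrower peak.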